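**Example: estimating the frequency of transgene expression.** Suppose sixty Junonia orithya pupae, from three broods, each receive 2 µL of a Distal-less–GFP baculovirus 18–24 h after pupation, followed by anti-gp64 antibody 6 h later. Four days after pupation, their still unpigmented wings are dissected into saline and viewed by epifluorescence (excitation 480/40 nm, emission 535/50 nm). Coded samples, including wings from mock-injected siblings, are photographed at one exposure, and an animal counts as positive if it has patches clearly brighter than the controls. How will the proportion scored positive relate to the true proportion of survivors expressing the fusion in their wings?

Let's follow a wing epidermal cell. Virus arrives in the haemolymph about a day after pupation, and the cell has six hours to take it up before antibody appears. That is ample for baculovirus entry. Anti-gp64 then limits further spread, but it cannot reach genomes already inside. Our cell has roughly three days to make the fusion and mature its GFP. If the antibody leaves some animals without wing expression, those are true negatives, so it changes the frequency without biasing our measurement.

Next, the wing is lifted into saline. The cell may be stressed, but mature GFP needs no ongoing metabolism and will persist through a brief dissection and wait. There is no fixative or solvent to quench it, and no dark scale pigment yet to hide it. The thin tissue is easy to illuminate, and our filters suit the usual GFP variants.

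What else glows when we turn on the blue light? Cuticle and wing tissue do autofluoresce, and injection wounds can too. To give us a false positive, though, that signal must form patches clearly brighter than anything in mock-injected siblings at the same exposure. Dissection removes the pupal case, and the controls share the tissue background and the wound. Infection could add some damage that the mocks lack, but it would have to produce bright patches in wings with no expression at all, which should be uncommon. Conversely, a few dim cells could fall below our threshold, although the clusters of infected cells we expect should be visible, and one patch suffices to score an animal.

We therefore expect the scored proportion to track the true proportion of survivors expressing the fusion in their wings closely, perhaps falling slightly below it through missed faint expression. Autofluorescence should not appreciably inflate it.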